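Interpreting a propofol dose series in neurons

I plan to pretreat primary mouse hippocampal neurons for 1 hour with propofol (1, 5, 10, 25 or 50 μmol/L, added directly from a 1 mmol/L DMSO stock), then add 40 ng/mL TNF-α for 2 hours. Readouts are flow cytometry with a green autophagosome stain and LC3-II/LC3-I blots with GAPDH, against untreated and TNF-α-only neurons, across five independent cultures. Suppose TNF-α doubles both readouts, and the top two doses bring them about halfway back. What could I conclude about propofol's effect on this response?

What reaches the neuron depends on the dilution. From a 1 mmol/L stock, the five doses deliver 0.1, 0.5, 1, 2.5 and 5% DMSO. At 0.1%, the solvent would probably do little, but the two apparently effective doses carry roughly 350 and 700 mmol/L DMSO, which neither control receives.

Within seconds of addition, those neurons lose water, then regain volume as DMSO enters. Over the next hour, the solvent disturbs their membranes, ion channels and mitochondria, so TNF-α arrives at already stressed cells. After two more hours, washing into DMSO-free buffer makes them swell, and injured neurons may detach or rupture during harvest. Autophagy markers could move either way, and the measured cells may be a selected remainder. These effects could readily match a halfway reversal.

Separately, less stain and a lower LC3-II/LC3-I ratio can reflect either reduced autophagosome formation or faster clearance.

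The result would therefore show only that propofol plus concentrated DMSO lowers these markers. It could not be attributed to propofol, even with a dose trend, because solvent rises in step. The series should be run from a 50 mmol/L stock with every well at 0.1% DMSO, including vehicle controls with and without TNF-α, a viability measurement and bafilomycin-treated pairs to assess flux.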